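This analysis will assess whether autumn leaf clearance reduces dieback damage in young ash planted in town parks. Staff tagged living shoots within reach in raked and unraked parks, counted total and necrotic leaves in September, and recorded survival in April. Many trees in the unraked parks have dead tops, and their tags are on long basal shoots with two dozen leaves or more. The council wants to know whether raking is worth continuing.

The leafy basal shoots are concentrated in the unraked parks. Such vigorous sprouts can suffer far less necrosis and death than ordinary shoots despite their diseased hosts, so simple park averages could conceal a benefit of raking. We will compare treatments using ordinary branch shoots and summarise shoots exceeding 20 leaves separately. Trees offering only sprouts will be reported with their crown condition. Because the sprout advantage rests on sparse evidence, we will check it and the cutoff by graphing both outcomes against leaf count within parks, then repeat the comparison with all shoots.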